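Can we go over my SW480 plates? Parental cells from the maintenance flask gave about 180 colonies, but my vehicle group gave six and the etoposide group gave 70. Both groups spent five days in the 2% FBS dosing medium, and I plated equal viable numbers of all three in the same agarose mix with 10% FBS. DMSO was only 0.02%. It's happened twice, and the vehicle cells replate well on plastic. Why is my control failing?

My best bet is the five days in 2% FBS. Low serum before harvest can leave cells viable but barely able to form agar colonies, even with 10% FBS in the gel. That fits your healthy replating on plastic, though it needs confirming in SW480. The fix is to dose in 10% FBS, rechecking the drug response. Giving both arms 48 hours in full medium before embedding might also work, but how long the suppression lasts is uncertain.

Next is overgrowth during dosing. Vehicle cells keep dividing and exhaust the medium, while etoposide keeps the treated flask sparse and better fed. Were the vehicle flasks confluent or yellow at harvest? If so, seed them more thinly, refresh medium and drug in both arms every two days, and harvest at 50 to 70% confluence.

Less likely, etoposide's count is inflated by giant arrested cells or clumps, although that wouldn't explain the drop from 180 to six. Strain through 40 µm mesh, photograph on day 1, and count only clearly multicellular colonies. DMSO at 0.02% is very unlikely to matter, and the parental result clears your agarose mix.

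One experiment without etoposide should settle it. Grow vehicle cells for five days in 2% and 10% FBS, each at your usual density and at about a fifth of it, then embed them alongside parental cells. Also give some of the dense 2% cells a 48-hour recovery, replated sparsely in 10%. If both 2% groups fail while sparse 10% works, it's the serum. If the sparse 2% cells form colonies, crowding is the problem. Should all of them fail, look at how you harvest and hold the dosed cells, especially long trypsinization or vehicle always going first into agarose that's still too warm.

If pretreatment stays troublesome, use a 24-hour exposure in full serum, or put etoposide in the agar if continuous exposure suits your question.

For now, etoposide beats only a suppressed control (70 against six, but 180 for parental), so it may just preserve an ability the cells already had. To claim a broader gain, run vehicle and etoposide in both 2% and 10% and look for an increase in each. Report differences in colonies per viable cell plated, since fold changes are unstable near zero.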